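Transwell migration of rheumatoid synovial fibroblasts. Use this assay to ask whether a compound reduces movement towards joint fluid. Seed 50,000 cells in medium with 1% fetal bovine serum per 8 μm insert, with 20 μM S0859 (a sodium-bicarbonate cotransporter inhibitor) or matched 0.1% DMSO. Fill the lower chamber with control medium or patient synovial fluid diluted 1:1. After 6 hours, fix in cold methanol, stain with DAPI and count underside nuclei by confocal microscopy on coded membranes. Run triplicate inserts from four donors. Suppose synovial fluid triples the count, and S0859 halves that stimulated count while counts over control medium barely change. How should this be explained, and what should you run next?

The straightforward explanation is that synovial fluid stimulates migration and S0859 inhibits much of that response. Taking the control count as 1, fluid raises it to 3 and the drug lowers it to 1.5, removing about three quarters of the induced increase.

Fewer nuclei could also mean that the compound kills cells, loosens their attachment or stops them dividing. However, toxicity or detachment sufficient to halve the count should also lower counts over control medium, which barely change. Six hours is far too short for division to produce such differences in these slowly growing cells, and DMSO is matched.

The reading therefore holds: S0859 reduces migration stimulated by synovial fluid. A plausible mechanism is that blocking bicarbonate uptake disturbs the pH regulation that supports protrusion at the leading edge. To test this, knock down the candidate cotransporter NBCn1 (SLC4A7) and repeat the assay with and without S0859, comparing donor means. If that is the relevant target, knockdown should reduce stimulated migration and leave little for the drug to inhibit.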